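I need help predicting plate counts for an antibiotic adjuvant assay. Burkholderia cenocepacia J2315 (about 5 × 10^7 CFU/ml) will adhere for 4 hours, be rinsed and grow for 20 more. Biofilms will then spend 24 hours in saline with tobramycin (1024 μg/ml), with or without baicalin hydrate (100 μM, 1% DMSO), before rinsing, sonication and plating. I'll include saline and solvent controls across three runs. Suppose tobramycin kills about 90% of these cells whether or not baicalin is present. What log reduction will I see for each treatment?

Killing 90% leaves one cell in ten, so the obvious expectation is a 1 log reduction for tobramycin alone and the same for tobramycin plus baicalin.

What could undo that is antibiotic carried onto the plates. At 1024 μg/ml, it is reasonable to wonder whether enough tobramycin remains to stop survivors forming colonies, which would exaggerate the kill. For that to happen, the concentration on the agar would have to stay near the inhibitory level. The rinse and resuspension should together dilute the drug by roughly a hundredfold or more, to about 10 μg/ml at most, before serial dilution and diffusion into the agar lower it much further. J2315 is intrinsically highly resistant to aminoglycosides, with a tobramycin MIC in the hundreds of μg/ml. With a tenth of the biofilm surviving, you will also be counting well-diluted samples. Carryover is far too small to affect those counts.

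Growth before treatment does not alter the calculation either, because the reference is the matched control biofilm harvested at the same time. Routine losses during rinsing and sonication are shared with those controls and largely cancel in the ratio. Compare tobramycin alone with the saline control, and the combination with the 1% DMSO control, subtracting the treated log count from the control log count within each run.

The straightforward prediction holds: expect about a 1 log reduction for each treatment, and about zero additional reduction from baicalin. If the controls yield 10^8 CFU per biofilm, for example, both treatments should yield about 10^7. Individual runs may differ by a few tenths of a log through ordinary biofilm and plating variation, with neither treatment consistently ahead.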